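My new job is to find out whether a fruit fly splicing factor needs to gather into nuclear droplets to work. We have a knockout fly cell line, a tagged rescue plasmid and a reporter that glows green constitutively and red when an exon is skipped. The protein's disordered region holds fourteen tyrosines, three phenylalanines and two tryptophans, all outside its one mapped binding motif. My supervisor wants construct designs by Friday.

The natural first move is to replace all nineteen aromatics and spare the motif. But a dead protein would tell me little, because unmapped residues can have other jobs. Human TDP43 loses splicing activity without its two flanking tryptophans, even with its helix intact and droplets still forming. Swapping just its phenylalanines for serine stops condensation at little cost to skipping.

I cannot assume the same residue is expendable in my protein. Tyrosine is most abundant, so I will change those fourteen to serine, widening the substitution only if droplets persist. Separate phenylalanine and tryptophan mutants will show whether either type supports activity independently of condensation.

I will score droplets at equal nuclear concentrations and confirm with purified full-length protein, with and without RNA. Then I will plot red divided by green against tag intensity, cell by cell, alongside wild type and deletions of the disordered and RNA-binding domains. Native targets follow, in stable lines near normal expression.

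One dispersed mutant that still splices would outweigh broader mutants that fail, though submicroscopic assemblies would remain possible.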